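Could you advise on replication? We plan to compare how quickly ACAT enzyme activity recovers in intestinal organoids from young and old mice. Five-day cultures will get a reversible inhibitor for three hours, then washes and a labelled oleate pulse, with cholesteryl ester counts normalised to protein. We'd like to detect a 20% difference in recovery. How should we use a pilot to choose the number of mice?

Before estimating variance, look at what else your drug does to the measurement. When an intervention strengthens the process that generates a signal, the reading runs high, and replication only makes the wrong value more precise. Yeast researchers face this with mating pheromone, which can brighten reporter cells whether or not the promoter under study is induced.

Your signal is generated from the cells' own cholesterol. In cell lines, this accumulates around ACAT within minutes of inhibition, and labelling overshoots vehicle after washout. I suspect that organoids do likewise. If one age group accumulates more, it could seem to recover faster with no difference in active enzyme.

Build the pilot around lysates given a fixed excess of cholesterol. Solubilise in buffer containing 2.5% CHAPS and 1 M KCl, combine 10 µL with 100 µL of mixed micelles at 1.8 mM cholesterol, and add labelled oleoyl-CoA for ten minutes at 37°C. Check linearity with time and protein. K-604 inhibition carries through this procedure, but test your compound in unwashed organoids. Pulse a few intact cultures too, since an overshoot confined to them would support my suspicion. Then calculate your sample size from the variation between mice in the micelle assay.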